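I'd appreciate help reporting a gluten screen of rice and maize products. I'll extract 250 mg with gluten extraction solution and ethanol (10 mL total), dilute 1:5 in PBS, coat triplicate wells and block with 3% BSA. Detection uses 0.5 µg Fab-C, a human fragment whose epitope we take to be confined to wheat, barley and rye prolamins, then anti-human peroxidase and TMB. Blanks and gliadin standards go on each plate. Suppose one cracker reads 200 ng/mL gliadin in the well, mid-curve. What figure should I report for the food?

I'll work back from the well. Multiplying 200 ng/mL by five gives 1 µg/mL in the extract, so 10 mL contains 10 µg. From 0.25 g of food, that is 40 mg/kg gliadin, and the conventional doubling gives 80 mg/kg gluten.

Does a cracker suit a method calibrated on soluble wheat gliadin? Baking aggregates prolamins, but dedicated gluten extraction solutions are designed to release them, and a cracker is not normally extensively hydrolysed. Given your stated specificity, rice and maize prolamins should add no signal.

Direct coating also assumes that gliadin sticks equally well from sample and standard. Other extracted proteins, especially maize zein, could compete for the plastic, and a spiked gluten-free extract would show by how much. That would make the reading low, however, whereas reversing the finding would require a fourfold overestimate.

I would report about 80 mg/kg gluten (40 mg/kg gliadin equivalents, multiplied by two), labelled as a screening result uncorrected for recovery. That is about four times the 20 mg/kg gluten-free limit.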